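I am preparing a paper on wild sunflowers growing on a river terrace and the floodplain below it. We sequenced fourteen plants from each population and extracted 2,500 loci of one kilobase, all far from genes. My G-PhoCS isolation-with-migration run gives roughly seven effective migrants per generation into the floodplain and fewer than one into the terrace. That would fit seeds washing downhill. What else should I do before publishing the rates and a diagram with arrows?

Your estimate falls where one run cannot support unequal arrows. When effective migration is above roughly one per generation, G-PhoCS may return different magnitudes, or the opposite direction, from the same alignments. The likely cause is near-panmixia, which lets several histories explain the data. A chain can stay with one of them while looking well behaved. Here is what I would do.

1. Complete a minimum of three independent chains, changing the seed each time.

2. Convert them individually. Nm(terrace to floodplain) = M(terrace to floodplain) × θ(floodplain) / 4, where M and θ are the mutation-scaled migration rate and population size. Swap the populations for the return flow.

3. Compare both the values and which direction is larger. An estimate over about 1 puts its smaller partner in doubt too. Never merge chains that conflict.

4. Simulate sequences using your population sizes, divergence time, loci and sample numbers. Include downhill-only, uphill-only and symmetric migration at Nm of 0.01, 0.1, 1, 2 and 10. Fit each dataset several times with your real settings. Ask whether the true direction is recovered and whether symmetric cases appear asymmetric. Evidence for the threshold covers few conditions, so this tells you how your own design behaves.

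5. Publish the estimates from all runs. Should you need one figure for the pair, you may give the largest Nm, clearly marked as a maximum because it tends to run high.

6. Confirm extensive exchange by another route, such as near-zero FST or a site-frequency-spectrum model.

Draw unequal arrows only if the replicates and simulations both back them. The plausibility of seeds washing downhill cannot replace those checks. Failing that, use a double-headed arrow with this caption: "Estimated exchange exceeded one effective migrant per generation, enough to restrict neutral divergence. Estimates at this level can be unstable, so we leave the exact amount and direction open."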